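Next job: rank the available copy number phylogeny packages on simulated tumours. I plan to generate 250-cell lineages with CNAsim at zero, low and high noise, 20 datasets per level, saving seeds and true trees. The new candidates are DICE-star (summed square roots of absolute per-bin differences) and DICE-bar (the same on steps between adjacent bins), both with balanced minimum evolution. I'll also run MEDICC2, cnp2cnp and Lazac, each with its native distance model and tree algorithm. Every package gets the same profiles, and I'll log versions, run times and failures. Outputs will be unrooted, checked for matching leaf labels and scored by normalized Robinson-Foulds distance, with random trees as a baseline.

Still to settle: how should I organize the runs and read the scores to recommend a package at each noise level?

Three noise levels with 20 datasets each give 60 inputs, or 300 runs across the five methods. I'll keep a manifest with one row per dataset and method, fix the settings and a common time and memory limit beforehand, and pilot one dataset per level to check formats and budget time. Any added diploid root gets pruned before scoring.

Could a difference come from the tree algorithm rather than the distance? Yes, and that would matter if I were claiming one distance measure is better. But I'm recommending a package, and its users get the distance and algorithm together. An advantage from either counts, so native pipelines are the right comparison and I don't need to swap components.

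A binary unrooted tree with 250 leaves has 247 internal splits, so normalized Robinson-Foulds distance between two such trees is the number of unshared splits divided by 494. Zero is perfect, random trees will score almost 1, and 0.2 means that 80% of true splits were recovered. Even noise-free scores may exceed zero, because branches without copy number events leave no signal.

All methods see the same datasets, so comparisons should be paired. Within each noise level, I'll report mean error and spread, then per-dataset differences between methods with 95% bootstrap intervals and win counts. Accuracy will be compared on jointly completed datasets, with failure rates and run times alongside. I'll keep the levels separate because the order may change. For example, DICE-bar counts a long event only at its boundaries, which should help on clean profiles, but differencing adjacent bins can amplify noise.

At each level, I'll recommend the package with the lowest mean error among those that finish reliably. If paired differences don't clearly separate the leaders, I'll report them as tied under these CNAsim conditions and choose the faster one.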